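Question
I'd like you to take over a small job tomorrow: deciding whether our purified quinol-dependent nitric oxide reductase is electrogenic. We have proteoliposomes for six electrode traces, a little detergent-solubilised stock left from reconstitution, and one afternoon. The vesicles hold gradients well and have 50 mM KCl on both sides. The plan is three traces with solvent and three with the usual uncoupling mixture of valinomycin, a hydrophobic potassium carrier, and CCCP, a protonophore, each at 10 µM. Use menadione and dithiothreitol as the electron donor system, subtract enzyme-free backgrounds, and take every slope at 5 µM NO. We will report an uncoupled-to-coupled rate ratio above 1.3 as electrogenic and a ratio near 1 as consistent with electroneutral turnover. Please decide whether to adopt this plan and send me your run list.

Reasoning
The ratio reports charge movement only if the uncouplers change the rate by relieving a gradient and by nothing else. That is a comfortable assumption for an oxidase fed by water-soluble cytochrome c. This enzyme takes electrons at a quinol site in the membrane, where both hydrophobic additives will accumulate far above their nominal 10 µM. I don't know that either inhibits it, but twofold stimulation combined with 50% inhibition would give exactly 1, and I would call an electrogenic enzyme electroneutral. Enzyme-free backgrounds cannot reveal that. The detergent stock can, since it has no gradient to relieve.

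Could leakiness also give a false 1? The vesicles hold gradients well, so I drop that. Potassium is ample for valinomycin, and taking every slope at 5 µM NO matches any substrate inhibition between arms. Chemical NO consumption by the donors is covered by the backgrounds. I do know that thiols can inactivate CCCP, but valinomycin would still collapse the voltage, which is the component I care about most.

Direct inhibition is the risk that survives, and I need to check it before spending any of the six vesicle traces. Detergent changes how the additives partition, so I can use the stock to choose conditions, but not to calculate a correction factor.

I'll adopt the plan with that check placed first. My run list starts with enzyme-free backgrounds for solvent and mixture, followed by solubilised enzyme with solvent and with mixture, duplicated if the stock allows. If those rates match, I'll keep the proposed doses. If they differ, I'll try about 0.1 µM valinomycin with 1 µM CCCP, which should still dissipate the voltage, with its own background. Then I'll run the six vesicle traces, alternating solvent with the mixture that left the soluble enzyme unaffected, and apply the agreed thresholds. If neither mixture passes, I'll save the vesicles and report the question as unresolved.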